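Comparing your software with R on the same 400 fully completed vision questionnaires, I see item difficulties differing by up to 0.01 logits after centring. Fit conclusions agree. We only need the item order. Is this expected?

Yes, that's expected, and nothing needs fixing. Rasch programs differ slightly in estimation method, convergence rules and rounding, which can easily produce differences of 0.01 logits. With 400 respondents, the standard error of each item difficulty is typically around 0.05 to 0.15 logits, so the discrepancy is much smaller than the sampling uncertainty.

Use the order from either program, and note which one and which version you used. Only items within about 0.02 logits of each other could swap places between the two, and those are effectively tied anyway. When you present the order, show the standard errors alongside, since close neighbours could change places in another sample even when both programs agree.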